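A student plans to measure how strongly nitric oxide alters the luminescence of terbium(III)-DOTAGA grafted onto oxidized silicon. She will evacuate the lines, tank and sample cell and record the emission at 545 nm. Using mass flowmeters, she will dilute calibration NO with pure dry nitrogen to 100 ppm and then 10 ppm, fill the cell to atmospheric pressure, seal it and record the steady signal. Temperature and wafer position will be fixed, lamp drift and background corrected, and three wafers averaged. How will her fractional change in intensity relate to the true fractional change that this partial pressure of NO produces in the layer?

The measurement compares an evacuated layer with the same layer under nitrogen containing about 10 Pa or 1 Pa of NO. Attributing the change to NO requires that the diluent do little and that the intended NO pressure reach the surface.

Nitrogen outnumbers NO by ten thousand to one hundred thousand times, so even a weak effect deserves consideration. However, terbium emits from shielded 4f levels, and the ion is enclosed in a chelate. Nitrogen has no electronic state low enough to accept that energy, does not compete appreciably for coordination, and barely adsorbs at room temperature. Its refractive index differs from vacuum by only about 0.03%. Any optical effect of filling should therefore matter only if the NO response is itself a small fraction of a percent.

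Water and oxygen could matter more, since bound water quenches terbium and oxygen can quench a sensitizing triplet state where one is involved. A baseline in room air would confound their removal with the arrival of NO. Here the baseline is evacuated and the diluent is pure and dry, so both readings are taken under essentially dry, oxygen-free conditions.

Loss of NO in the sealed cell is also unlikely to be substantial. Oxidation is second order in NO and requires oxygen. Even in air, 10 ppm would take hours to fall by half, and with trace oxygen it would take far longer. NO adsorbs weakly on ordinary cell materials, and a 100 mL cell at 10 ppm holds roughly 2 × 10¹⁶ molecules, against around 10¹⁴ terbium sites or fewer per square centimetre of monolayer.

Her fractional change should therefore closely match the true NO-induced change in the dry layer at each partial pressure, within flowmeter and photometric accuracy. No meaningful correction for nitrogen is expected.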